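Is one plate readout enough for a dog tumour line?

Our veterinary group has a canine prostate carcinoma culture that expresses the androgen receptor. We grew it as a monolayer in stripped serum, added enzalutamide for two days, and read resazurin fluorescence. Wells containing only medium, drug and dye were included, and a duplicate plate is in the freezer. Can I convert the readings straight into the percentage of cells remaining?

Resazurin readings arise as living cells reduce the dye, so they reflect cell number multiplied by activity per cell. In androgen-starved human prostate cancer monolayers, two days of enzalutamide or abiraterone acetate can brighten wells dose-dependently although DNA and ATP are unchanged or slightly lower. Your drug-and-dye wells would miss this, because it requires cells.

Whether dog cells do likewise needs checking, so assay DNA in the frozen plate and take your percentages from that. Divide fluorescence by DNA, both blank-corrected and relative to vehicle. A reproducible result above one indicates extra reducing activity per unit DNA.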